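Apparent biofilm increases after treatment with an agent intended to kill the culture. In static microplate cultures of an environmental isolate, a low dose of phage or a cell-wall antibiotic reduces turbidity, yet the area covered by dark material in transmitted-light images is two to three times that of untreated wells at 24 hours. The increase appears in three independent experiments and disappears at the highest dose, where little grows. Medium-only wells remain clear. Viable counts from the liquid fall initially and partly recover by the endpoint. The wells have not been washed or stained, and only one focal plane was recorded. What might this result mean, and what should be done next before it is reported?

The likeliest explanation is that sublethal treatment promotes aggregation or biofilm, as lysis releases DNA and other polymers that may clump survivors even if they make no matrix. However, settled debris or antibiotic-induced filaments could look identical, so for now the result is only increased dark area. The rebound in counts may reflect resistant survivors or antibiotic decay.

1. Repeat the dose series, imaging before and after two gentle rinses, then stain with 0.1% crystal violet. This is the quickest test, because sediment washes away while attached material remains. Check the walls too, since untreated biofilm may simply grow elsewhere.
2. In parallel wells, rinse, scrape, disperse and count attached cells. For phage samples, wash out free phage and plate promptly to limit further killing.
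3. Take z-stacks with live/dead staining to distinguish thick biofilm from a thin layer of debris or filaments, remembering that propidium iodide also stains extracellular DNA.
4. Add DNase I at about 100 µg/mL alongside treatment to test whether DNA is needed. Include killed-cell and phage-free lysate controls.
5. Stain for matrix polysaccharide, for example with a lectin that binds the untreated biofilm. If a mutant lacking matrix synthesis genes can be made, treat it identically and score structures like any it forms separately as aggregates.
6. Retest survivors for susceptibility.

Report enhanced biofilm formation if attached biomass and viable attached cells both increase across three independent experiments, and call it matrix-dependent only if step 5 supports that. If only biomass rises, describe accumulation of matrix or dead material, and if it rinses away, report aggregation or settling.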